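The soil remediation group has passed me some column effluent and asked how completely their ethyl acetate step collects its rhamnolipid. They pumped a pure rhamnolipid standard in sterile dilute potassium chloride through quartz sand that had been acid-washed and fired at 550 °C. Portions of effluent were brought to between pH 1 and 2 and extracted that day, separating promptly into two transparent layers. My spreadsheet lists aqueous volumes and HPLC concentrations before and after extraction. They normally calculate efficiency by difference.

Working by difference assumes that whatever left the water entered the solvent, so I should consider whether it had anywhere else to go. With bacterial broth it often does. An interphase, probably formed from proteins and peptides, can retain a large share, and its size depends on pH. For broth I would start near pH 3 and quantify the organic layer directly.

These columns contained fired sand, though. Firing burns off organic matter, and the feed was just a pure standard in sterile salt solution. There is no source of protein or peptide, which fits the prompt, clean separation. Anywhere between pH 1 and 2, the rhamnolipid is essentially fully protonated, so the variation in acid does not concern me either.

Their calculation is appropriate. For each portion, I will multiply the initial concentration by the initial volume to get S, and the final aqueous concentration by its own volume to get A. I will send back 100 × (S − A)/S as the extraction efficiency, with the spread among portions. They can carry on with their present procedure.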